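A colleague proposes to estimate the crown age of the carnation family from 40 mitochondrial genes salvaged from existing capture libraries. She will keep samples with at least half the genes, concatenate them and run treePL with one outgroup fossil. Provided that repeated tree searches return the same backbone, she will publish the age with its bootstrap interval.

Review: Neither safeguard tests whether the age depends on her choices. In at least one plant family analysed this way, demanding about 80% of mitochondrial genes instead of half makes the crown some 30% younger, a shift of roughly 15–20 million years, with the backbone nearly intact. Her family needs checking. She should date matrices requiring 6, 20 and 32 genes. She should also compare codon-aware and standard alignments under one topology and identical settings, then separately vary smoothing and fossil bounds. I recommend approval once the plan commits to reporting the resulting spread.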